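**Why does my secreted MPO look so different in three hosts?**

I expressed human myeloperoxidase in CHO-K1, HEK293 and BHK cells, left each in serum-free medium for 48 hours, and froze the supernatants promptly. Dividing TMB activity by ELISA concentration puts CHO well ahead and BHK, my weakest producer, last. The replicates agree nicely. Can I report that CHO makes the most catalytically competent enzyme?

**Best answer:** Not yet. Cells and illuminated medium produce hydrogen peroxide, which permanently inactivates MPO while leaving it detectable by ELISA. Each host loses a different fraction, so your ranking could even be backwards. Prompt freezing cannot undo damage done in the incubator.

Repeat the conditioning with catalase present throughout, using complete medium shielded from light and renewed daily. Start around 0.5 µM, which is tolerated but not a proven optimum, and titrate to one dose where specific activity levels off in all three hosts. Include catalase-free cultures and catalase-treated untransfected cells. At harvest, add 50 nM catalase and 1 mM PMSF, spin, and store at −80°C.

Catalase would consume the peroxide in your TMB reagent, so capture MPO on plates coated with 2 µg/mL polyclonal antibody and wash before developing for 30–45 minutes. Run the ELISA in separate wells, calibrate both assays with the same purified MPO, and calculate 100 × active/total. Only a CHO advantage that survives saturating catalase suggests a better enzyme.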